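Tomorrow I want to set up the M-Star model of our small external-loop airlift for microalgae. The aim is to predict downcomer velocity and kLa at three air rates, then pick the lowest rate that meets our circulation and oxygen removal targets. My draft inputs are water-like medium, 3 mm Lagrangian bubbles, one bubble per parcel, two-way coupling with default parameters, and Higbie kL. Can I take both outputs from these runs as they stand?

The first thing to read is the number of bubbles per parcel, and mine is one. That settles whether the default force scaling needs attention.

It would matter if I were grouping bubbles. M-Star multiplies one bubble's force by N^n, where N is the count in the parcel and n is the third-law coupling exponent, normally 0.5. In a pilot airlift, grouping by fifties takes away about half the circulation while kLa hardly stirs. In that case I would raise n to 1 and keep the groups small.

But one raised to any power is one. Each of my bubbles already delivers its whole force, and a rerun with another exponent would tell me nothing. I can follow my ordinary routine.

1. I'll build the riser, downcomer and sparger from the drawings, and enter the fill height, fluid properties and bubble diameter.

2. I'll keep one bubble per parcel at all three air rates and leave the coupling alone.

3. At the highest rate, I'll do my usual grid and time-step checks.

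4. I'll run each case until gas holdup and loop speed stop drifting, and discard the start-up period.

5. I'll average downcomer velocity over several trips around the loop. Over the same window, I'll get kLa from the Higbie kL and the bubble area per unit volume.

6. I'll compare each quantity with whatever readings we have from the rig, as I would for any model.

7. I'll tabulate both against air rate and mark the lowest rate that clears both targets.

The draft inputs can stay. I'll queue the three cases and take velocity and kLa straight from them.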